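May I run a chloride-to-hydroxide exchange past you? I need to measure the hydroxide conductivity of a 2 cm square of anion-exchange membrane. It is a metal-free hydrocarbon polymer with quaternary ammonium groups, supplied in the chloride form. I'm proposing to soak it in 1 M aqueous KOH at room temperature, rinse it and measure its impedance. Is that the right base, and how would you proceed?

The usual first choice is a KOH soak, and it is right for your membrane.

That exchange is a concern in the cobalt framework Co2Cl2(bbta), where KOH can leave significant Co(OH)2. The diffraction support is thin and findings are inconsistent across labs, but for that solid one uses 1 M aqueous ammonia and checks the powder pattern. The impurity needs a source of cobalt, whether that is the framework itself or residue from its synthesis. Your polymer contains no metal, so neither source exists.

Immerse the square in about 50 mL of 1 M KOH in a closed plastic bottle for 24 hours, renewing the solution two or three times. Rinse with degassed deionized water until the rinse is neutral, working under nitrogen as usual for hydroxide conductivity. Measure the wet width and thickness, mount the membrane fully hydrated, and obtain its resistance R from the impedance spectrum.

Go ahead with KOH, and report the conductivity as L/(RA), where L is the electrode spacing and A is the membrane's cross-sectional area.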